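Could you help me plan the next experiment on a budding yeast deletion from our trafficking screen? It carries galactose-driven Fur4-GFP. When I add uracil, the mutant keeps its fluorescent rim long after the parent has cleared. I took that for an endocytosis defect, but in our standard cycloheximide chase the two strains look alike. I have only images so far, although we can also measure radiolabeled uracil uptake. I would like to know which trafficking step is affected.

Both observations could be right. Cycloheximide triggers Fur4 endocytosis but also prevents its detectable return, so a mutant that recycles too much can look normal in your chase. Use that deliberately.

First, verify the block in vps37Δ, with your mutant alongside. Give galactose for 90 minutes, glucose for 20, and no carbon for about 60. Refeed glucose with or without 0.1 mg/ml cycloheximide. At 3, 10, 30 and 60 minutes, take images and express uptake as a percentage of its pre-starvation value. Expect vps37Δ to recover only without the drug.

Next, start with Fur4 at the surface and the promoter repressed. Treat mutant and parent with either 40 µg/ml uracil or cycloheximide for up to two hours. Plot the percentage of initial uptake on a log axis against time.

A shallower mutant slope in cycloheximide indicates slow internalization. Matching slopes, with a delay in uracil, favor increased recycling, plausibly from faulty multivesicular body sorting. A subtle internalization defect would remain possible. Since the triggers differ, also check that surface Fur4 is ubiquitinated normally.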